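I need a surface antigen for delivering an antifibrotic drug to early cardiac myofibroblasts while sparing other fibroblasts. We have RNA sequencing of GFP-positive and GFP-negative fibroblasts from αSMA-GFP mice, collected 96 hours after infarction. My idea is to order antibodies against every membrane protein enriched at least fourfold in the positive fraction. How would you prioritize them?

That cutoff could discard your best targets. This early, most green cells contain αSMA, but roughly four fifths of αSMA-positive cells can lack GFP. If they form half your negative fraction, even a perfectly specific antigen appears only about twofold enriched.

Evidence across lines is thin, so co-stain GFP and αSMA at 96 hours and count the missed cells. If they are common, rebuild the ranking from fixed fibroblasts sorted on αSMA protein, checking RNA quality first. A validated day 10 reporter sort is cleaner too, but could miss early targets.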